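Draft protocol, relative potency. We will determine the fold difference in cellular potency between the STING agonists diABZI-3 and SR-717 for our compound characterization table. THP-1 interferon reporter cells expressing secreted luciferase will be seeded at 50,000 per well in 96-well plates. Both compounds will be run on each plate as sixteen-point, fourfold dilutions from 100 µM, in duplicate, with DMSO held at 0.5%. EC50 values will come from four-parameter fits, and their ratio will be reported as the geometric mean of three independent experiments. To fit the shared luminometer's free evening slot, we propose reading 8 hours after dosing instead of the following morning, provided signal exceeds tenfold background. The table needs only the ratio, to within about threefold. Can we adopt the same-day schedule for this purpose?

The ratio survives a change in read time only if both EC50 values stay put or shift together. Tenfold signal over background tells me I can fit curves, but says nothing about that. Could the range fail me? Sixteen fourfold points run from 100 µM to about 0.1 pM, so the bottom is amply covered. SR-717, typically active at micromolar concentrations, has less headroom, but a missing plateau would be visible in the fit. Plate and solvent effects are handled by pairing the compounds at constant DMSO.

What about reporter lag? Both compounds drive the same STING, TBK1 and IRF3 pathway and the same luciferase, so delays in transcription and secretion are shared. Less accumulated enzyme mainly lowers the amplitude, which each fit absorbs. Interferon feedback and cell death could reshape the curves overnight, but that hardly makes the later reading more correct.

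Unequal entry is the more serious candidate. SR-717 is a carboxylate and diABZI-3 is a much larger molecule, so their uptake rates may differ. A delay at that stage belongs to one compound, so it would not cancel. Secreted luciferase adds up activity over the whole exposure, and a few lost hours could remove most of an eight hour signal while taking much less from an overnight total. The slower compound would then need a higher dose to reach half maximum early on. Saturating wells could still clear tenfold background, and all three experiments would repeat the same shift.

Mechanism takes me as far as that possibility, but cannot tell me whether it exceeds threefold. The size is something only experiment reveals, and the data so far are sparse. In THP-1 reporter cells, diABZI-3 gains roughly a hundredfold in apparent potency between 8 and 24 hours, while SR-717 changes little. Their ratio therefore moves by tens of fold, far beyond the table's tolerance. Slow entry remains only a possible cause.

I would not adopt the evening read as a substitute for the overnight one. In each of the three experiments, sample a small aliquot from every well at 8 hours and again at 24 hours, and fit full curves at both times, checking that the plateaus are defined. That will show the shift in these cells directly. Report both ratios with their exposure times, since neither is a fixed property of the pair.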